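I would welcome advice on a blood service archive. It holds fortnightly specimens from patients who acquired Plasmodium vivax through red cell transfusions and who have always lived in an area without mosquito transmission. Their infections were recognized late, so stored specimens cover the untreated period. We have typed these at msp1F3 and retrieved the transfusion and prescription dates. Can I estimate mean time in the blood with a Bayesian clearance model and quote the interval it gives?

Yes, and the route of infection is the reason. After a mosquito bite, vivax can leave hypnozoites that later release parasites with the same marker allele. A model that includes those relapses tends to chop persistent infections into pieces and understate their length. Hypnozoites arise only from sporozoites, however, and transfused blood stages do not seed the liver. Your patients have nothing to relapse from.

1. Start each infection at the implicated transfusion, and leave liver parameters out.
2. Fit a Weibull time to clearance along with the chance of detecting an infection that is present. Unless there was another infected transfusion, a negative between matching positives is a missed detection.
3. Censor natural duration at antimalarial treatment or at the end of the archive. If symptoms prompted treatment, mention that this censoring may be informative.
4. Confirm that the chains mix and that the fit reproduces the observed patterns.

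Then quote the estimate and both credible limits in the standard way. State that they describe transfusion recipients, whose immunity may differ from that of endemic populations.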